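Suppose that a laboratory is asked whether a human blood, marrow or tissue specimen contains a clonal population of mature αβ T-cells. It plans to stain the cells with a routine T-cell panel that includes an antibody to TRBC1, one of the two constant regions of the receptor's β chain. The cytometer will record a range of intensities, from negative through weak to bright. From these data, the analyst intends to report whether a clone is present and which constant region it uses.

Stain for TRBC2 as well as TRBC1. Used alone, TRBC1 produces spurious dim subsets in roughly a quarter of specimens, although that rate may not carry over between assay setups. They arise among CD4+ and CD8+ cells, benign or neoplastic, so dimness cannot establish a clone. Nor does it identify the isoform, since about two-thirds of TRBC1-dim neoplasms are TRBC2-restricted. Dual staining resolves these subsets.

Combine anti-TRBC1 (JOVI.1-FITC) and anti-TRBC2-AF647 in one tube with antibodies to CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45 and TCRγδ. For Sézary assessment, replace TCRγδ with CD26. Acquire about 100,000 cells, including at least 200 in every subset to be assessed.

Define the suspect αβ population without using either TRBC channel. Cells selected for dimness will inevitably look uniform, so their uniformity is no evidence of clonality.

Plot TRBC1 against TRBC2 beside a normal control, and retitrate if the control separates poorly. Divide the TRBC2-positive count by the TRBC1-positive count. A ratio below 0.18 indicates TRBC1 restriction, and one above 5.7 indicates TRBC2 restriction. Between these limits the population is polytypic, and no clone should be called.

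If surface CD3 is weak or absent, or the population remains dim or double-negative, exclude γδ and NK cells. Then stain the other surface antigens, fix, permeabilise and stain both isoforms in the cytoplasm. Report persistent absence as TRBC loss. A population that cannot be gated independently is indeterminate.

Where only TRBC1 is available, an expert may judge that a single dim peak across a distinct, independently gated population supports clonality. Otherwise, report the dim subset as indeterminate and, when clinically warranted, request dual staining, Vβ analysis or TCR gene rearrangement testing.

Finally, distinguish restriction from malignancy. Clones of uncertain significance are mostly CD8+ and typically form about 5% of lymphocytes, against about 70% for neoplastic clones. Report the restricted isoform together with the population's size, phenotype and clinical context.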